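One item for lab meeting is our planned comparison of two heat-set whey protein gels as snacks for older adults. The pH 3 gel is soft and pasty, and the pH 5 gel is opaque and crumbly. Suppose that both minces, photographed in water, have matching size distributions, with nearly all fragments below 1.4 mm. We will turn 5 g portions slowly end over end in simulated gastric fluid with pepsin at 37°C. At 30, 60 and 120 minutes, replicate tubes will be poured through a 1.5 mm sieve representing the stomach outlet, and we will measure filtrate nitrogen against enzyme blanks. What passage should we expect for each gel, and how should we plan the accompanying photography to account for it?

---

Fragments below 1.4 mm should pass a 1.5 mm sieve without any digestion, and filtrate nitrogen counts suspended particles as well as peptides. The starting expectation is thus nearly complete passage for both gels. Substantial retention requires the pieces to grow, jam or join.

Swelling by only 7% in diameter would stop the largest pieces. However, a fine-stranded pH 3 gel is already charged, and gastric salts should reduce its swelling relative to water. The pH 5 gel gains charge in acid, but its coarse, dense aggregates usually swell little. Swelling probably affects only the upper end of either distribution.

Buffering could slow pepsin. Assuming 15% protein, a pH 5 portion needs roughly 0.5 mmol of acid to reach pH 3, while 25 mL of pH 2 fluid supplies about 0.25 mmol. That would delay hydrolysis, but would not stop loose crumbs from passing.

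Joining matters more. Five grams makes roughly ten thousand millimetre-sized pieces, which meet repeatedly during slow tumbling, with little shear to separate them. Soft, pasty pieces can flatten and adhere, whereas crumbly ones tend to stay separate. Contacts occur within seconds, while pepsin needs tens of minutes or longer to erode them. A single centimetre-wide lump would hold a tenth of the portion and expose about a tenth of the surface of its constituent fragments. Photographs of mince dispersed in water would miss this, because dilution and stirring separate the very clumps that the sieve retains.

The working prediction is that the pH 5 gel passes largely by 30 minutes, perhaps 80% or more, while the pH 3 gel passes less at first and catches up as its clumps erode. Confidence in this order is moderate, since cohesion is inferred from texture, and rapid dissolution of the soft gel could erase the difference.

Photography should show each tube's undiluted contents immediately before pouring, and then the unrinsed sieve, with a scale. A companion image of the retained material after dispersal in water will show whether it consisted of adhering small fragments or individually swollen ones.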